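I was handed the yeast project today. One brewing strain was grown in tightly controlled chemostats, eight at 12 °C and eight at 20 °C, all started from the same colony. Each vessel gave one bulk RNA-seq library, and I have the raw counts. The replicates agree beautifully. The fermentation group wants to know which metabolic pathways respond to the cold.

That close agreement affects my choice of test. Eight vessels per group would normally justify GSEA with phenotype permutation. With so little biological variation, though, the signal-to-noise ratio, (μ1 − μ2)/(σ1 + σ2), climbs with read count. A few abundant, changed transcripts could carry an entire pathway. Shuffled labels would never reproduce their scores, so the pathway would look falsely enriched.

I'll estimate dispersions in edgeR, treating values around 0.01 or lower as a strong warning. Then I'll calculate scores from median-of-ratios normalized counts, order the genes by mean count, and draw a boxplot for every 1,000. If the boxes keep widening beyond a few tens of reads, I'll run preranked GSEA on the signed scores of all expressed genes, with gene-set permutation and the classic statistic, which sees only ranks.

I'll also look for hits whose leading edge rests on a few abundant genes. Because co-regulation makes gene-set permutation optimistic, the main findings go through camera before the brewers see them.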